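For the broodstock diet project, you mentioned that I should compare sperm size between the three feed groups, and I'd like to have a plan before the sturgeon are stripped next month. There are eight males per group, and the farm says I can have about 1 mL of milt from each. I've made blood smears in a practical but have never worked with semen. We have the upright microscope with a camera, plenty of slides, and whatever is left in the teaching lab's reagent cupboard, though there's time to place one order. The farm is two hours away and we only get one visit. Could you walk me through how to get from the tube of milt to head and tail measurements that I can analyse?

I'd fix the milt in liquid at the farm and measure unstained wet mounts back home. Skip any Diff-Quik or eosin in the cupboard, as they can swell sturgeon heads before tails show clearly. Check first that the microscope has phase contrast, and borrow one if not. Order EM-grade glutaraldehyde, phosphate buffer, screw-cap tubes, coverslips, a stage micrometer and a Spermac stain kit for brightfield smears.

The day before, make 2% glutaraldehyde in about 30 mM phosphate buffer, pH 7.5 to 8, since sturgeon seminal fluid is much more dilute than ordinary PBS. Use a fume hood, gloves and eye protection, and put 1 mL into each of 48 tubes, plus spares. Buffered 4% formaldehyde is a reasonable substitute. If possible, rehearse on spare milt beforehand.

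At the farm, collect into dry tubes, avoiding water, urine and faeces. Promptly add 20 µL of mixed milt to each of two fixative tubes per male, or 100 µL if it's watery, and invert gently. Alternate between feed groups and record each fish's tank and size. Make two thin, air-dried smears per male as insurance, and give them 5 minutes in the Spermac fixative. Keep the tubes and leftover milt at about 4°C, never frozen, and compare fresh with fixed cells that evening.

To measure, put 5 µL under a coverslip and let it settle, diluting if tails overlap. Photograph tails at 40× and heads at 100× under oil, calibrating both with the micrometer. Using coded samples and Fiji, measure head length, head width and tail length (with the segmented line tool) on 30 intact sperm per male, across two mounts. Expect rod-shaped heads roughly 5 to 10 µm long and tails around 40 to 55 µm, and be consistent about including the acrosome and midpiece.

If you only have brightfield, use the smears, as Spermac shows the head and tail of the same cell. Dry the fixed slides for 15 minutes at 37°C, then stain for 1 minute each in A, B and C, washing in tap water after each. Air-dry and photograph under the 100× oil objective. That schedule is for Russian sturgeon, so check a few slides against unstained cells for swelling before staining the rest together.

Analyse one mean per male by ANOVA, giving eight values per group. Ask now how the fish are housed, because with one tank per diet you can't separate diet from tank effects.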